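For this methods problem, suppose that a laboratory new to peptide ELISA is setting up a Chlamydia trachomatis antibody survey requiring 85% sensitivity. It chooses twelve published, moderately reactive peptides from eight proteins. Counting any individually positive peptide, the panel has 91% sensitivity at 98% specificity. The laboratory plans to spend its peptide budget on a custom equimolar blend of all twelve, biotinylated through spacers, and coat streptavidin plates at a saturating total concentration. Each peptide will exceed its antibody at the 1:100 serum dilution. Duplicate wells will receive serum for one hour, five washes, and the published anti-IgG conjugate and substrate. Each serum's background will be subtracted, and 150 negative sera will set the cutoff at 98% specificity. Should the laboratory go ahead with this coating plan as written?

The 91% sensitivity belongs to twelve peptides scored separately, so the issue is whether it survives putting them in one well.

Several possible problems are already covered. Biotin and spacers should give similar attachment and reasonable accessibility, background subtraction addresses serum-specific sticking, and a fresh cutoff suits the new format. However, negative sera establish only specificity and cannot reveal lost sensitivity.

On a saturated surface, each peptide gets about one twelfth of the sites. A serum recognizing many peptides may recover its signal by addition, but one recognizing only one or two faces much less usable antigen. Meanwhile, the cutoff reflects background binding to all twelve.

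Peptide excess might seem to settle this, since antibody would still have enough sites. Yet excess guarantees capacity, not capture. The fraction bound depends on peptide concentration relative to the dissociation constant, and on how much binds within an hour. Wider spacing between identical peptides also reduces two-armed IgG binding, making losses during five washes more likely. High-affinity antibodies might barely notice, but moderate reactivity gives no assurance of high affinity.

Could summing weak signals compensate? It could for broadly reactive sera, but their frequency is not given. The margin is only 91 − 85 = 6 percentage points, so losing a small group of narrowly reactive positives would exhaust it. A premixed purchase would then leave neither separable peptides nor money to recover.

The laboratory should not proceed as written. It should order the twelve peptides separately, at smaller scale if necessary, and compare a small homemade blend with individual wells on known positive sera, including weak responders, at matched specificity. Sensitivity below 91% is likely, although results for small mixtures differ between laboratories, and falling below 85% is a substantial but unproven risk. The survey should use individual wells unless the blend convincingly clears that requirement.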